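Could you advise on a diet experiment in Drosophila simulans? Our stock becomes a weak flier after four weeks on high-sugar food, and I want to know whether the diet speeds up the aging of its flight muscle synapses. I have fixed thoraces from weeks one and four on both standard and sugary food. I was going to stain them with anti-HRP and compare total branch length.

Add Synapsin and dPak antibodies, and make marker retention your endpoint. HRP also labels branches whose synapses have decayed, so a declining arbor may measure just as long, or longer. Pick boutons using only HRP, set thresholds on young flies fed standard food, and compute 100 × positive boutons / all boutons for each marker. A steeper fall with age on sugar supports poorer maintenance, whatever length does. This advice rests on limited evidence from melanogaster, so first check the antibodies and the direction of change in a few of your simulans.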